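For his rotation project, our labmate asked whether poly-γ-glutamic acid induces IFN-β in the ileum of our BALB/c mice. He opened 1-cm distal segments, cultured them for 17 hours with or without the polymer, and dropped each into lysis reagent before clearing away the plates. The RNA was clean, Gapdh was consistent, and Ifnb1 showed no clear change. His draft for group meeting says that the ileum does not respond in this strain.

The review turns on what went out with the plates. By 17 hours, villi have been coming away into the medium, and with this polymer they may be the only place where Ifnb1 rises detectably. Clean RNA and consistent Gapdh offer no reassurance, as the stripped wall provides both.

The essential repair is to extract those villi. Working on ice, he should take out each segment, rinse it and its well with cold PBS, and transfer all the liquid to one tube through a wide-bore tip. Five minutes at roughly 500 × g and 4 °C is an untested but reasonable first spin, to be extended if fragments still float. He should lyse that pellet without delay and keep its RNA apart from the segment's.

At dissection, each mouse should supply a treated and control pair with Peyer's patches and another pair without, because the patch-bearing pair may show the larger villus response. He can then compute 2^−ΔΔCq for each pair and fraction, counting mice as replicates.

Should nothing rise anywhere, he should try shorter exposures and check the polymer's activity and molecular weight before blaming the strain.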